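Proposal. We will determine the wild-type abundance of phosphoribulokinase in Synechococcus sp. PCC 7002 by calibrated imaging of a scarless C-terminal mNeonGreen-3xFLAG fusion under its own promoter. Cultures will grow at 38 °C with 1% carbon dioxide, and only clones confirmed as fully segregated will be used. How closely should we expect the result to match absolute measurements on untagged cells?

Review. Leftover untagged chromosomes are the usual worry in a polyploid organism, but your segregation requirement removes it.

The two measurements still concern different proteins, one with an appendage and one without. Cells needn't maintain those at equal levels, so two accurate methods can disagree.

I suspect that imaging will come out lower. In Synechococcus elongatus, the same fusion design tends to give roughly half the native amount, even for Calvin cycle enzymes, possibly through degradation. You might blame such a gap on calibration, or publish the smaller number as the natural one. However, that pattern comes from limited evidence in another species, so it can't supply your correction.

Please state that a shortfall is plausible, and plan to measure it. Compare whole-cell lysates from about four matched cultures each of tagged and parental cells by mass spectrometry, using shared native peptides and bulk-proteome normalization. Divide the imaging count by the tagged-to-parental ratio, and compare that corrected figure with the absolute measurements.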